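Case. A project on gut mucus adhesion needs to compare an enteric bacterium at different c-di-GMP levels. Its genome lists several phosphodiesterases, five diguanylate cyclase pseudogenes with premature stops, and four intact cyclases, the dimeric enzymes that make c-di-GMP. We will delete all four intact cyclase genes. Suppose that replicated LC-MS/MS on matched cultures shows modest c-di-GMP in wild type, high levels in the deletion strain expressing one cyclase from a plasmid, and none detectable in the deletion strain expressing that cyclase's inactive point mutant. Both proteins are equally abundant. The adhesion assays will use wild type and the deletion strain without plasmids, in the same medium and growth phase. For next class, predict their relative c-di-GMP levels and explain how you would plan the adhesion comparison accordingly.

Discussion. At first glance, removing every intact cyclase should remove c-di-GMP, and the inactive mutant seems to confirm it. But the strain with no detectable signal contains a plasmid and a mutant protein. The strain going into the adhesion assay has never been measured, so I need to ask whether they are equivalent.

A failed measurement seems unlikely, since replicated assays detect the modest wild-type level. The mutant protein might bind c-di-GMP, but denaturing extraction should release it. Plasmid burden could shift the pool, although it offers no obvious reason for its complete disappearance.

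What else can an inactive cyclase do? It can still dimerize. Each subunit supplies one GTP to the reaction, so a plentiful dead subunit can poison an active partner. That would be irrelevant if no partners remained, but there are five pseudogenes. A premature stop need not eliminate a catalytic domain, since readthrough or downstream translation initiation can still produce it, and I know that these domains usually lie near the C terminus. The control could therefore be suppressing residual synthesis, although findings on this effect vary from lab to lab. Equal abundance of the two plasmid proteins does not exclude this, and actually confirms that the potential inhibitor is present.

This requires both an active pseudogene product and pairing between different cyclases, neither of which has been shown. Still, there are five candidates, and the control would read zero whether or not the plain deletion does. Nor is wild type necessarily the upper limit. If the native cyclases normally restrain those products or stimulate phosphodiesterases, deleting them could raise the pool.

My tentative prediction is that the plasmid-free deletion strain retains some c-di-GMP. A level below wild type is the simplest guess, but an equal or higher level is a real risk, and would overturn the interpretation of any adhesion difference. I am confident only that the existing data do not establish their order.

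I will run LC-MS/MS on both plasmid-free strains, sampled from the cultures used for adhesion, and let those measurements determine which, if either, counts as the low c-di-GMP condition.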